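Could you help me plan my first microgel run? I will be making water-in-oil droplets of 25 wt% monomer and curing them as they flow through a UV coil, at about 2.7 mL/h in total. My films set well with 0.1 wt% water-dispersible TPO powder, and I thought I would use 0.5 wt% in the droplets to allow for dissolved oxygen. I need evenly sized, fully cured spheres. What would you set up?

Droplet size depends on interfacial tension, and your powder is mostly surfactant, so even 0.1 wt% can cause jetting and uneven spheres. Films cannot show this. Dilute the powder in tenfold steps and use the lowest loading that gels reliably, or start at 0.001 wt%. Keep the monomer at 25 wt% and provide about 20 minutes of UV, which means 0.9 mL of illuminated tubing at your flow. These starting values have limited support, so check diameters by microscopy and conversion by FTIR. If the cure falls short, lengthen the coil before adding powder.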